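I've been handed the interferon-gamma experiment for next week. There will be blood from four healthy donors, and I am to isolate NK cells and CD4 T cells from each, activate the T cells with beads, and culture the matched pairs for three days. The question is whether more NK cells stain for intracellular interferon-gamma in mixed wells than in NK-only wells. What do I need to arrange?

I must label the NK cells before they meet the T cells, because I cannot make up for that at harvest. By day three, anywhere from about 5% to 40% of the co-cultured NK cells will stain for CD3, and plenty will be dim for CD4. My habitual CD3−CD4− gate would throw them out. I would end up with an interferon-gamma percentage for a trimmed population in the mixed wells and for almost everything in the controls.

On the first day, I'll start by running a little of each NK isolate to check purity. Dye goes into contaminating T cells as well, and they can make interferon-gamma, so a poor isolate needs another round of purification. Then I'll label with CFSE at 5 µM, allow 10 minutes at room temperature, and wash. The same labelled batch will supply both the mixed and the NK-only wells. The T cells stay unlabelled.

For the last few hours of culture, all wells get the same secretion block. I'll pipette the clumps apart, stain for viability, CD56, CD3 and CD4, then fix, permeabilise and stain for interferon-gamma. I need a CFSE-only tube for compensation too.

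My gating order will be singlets, live cells, then CFSE-positive cells. CD3-positive and CD4-dim events stay in. CD4 is still worth having, because a green event as bright for CD4 as the T cells could be an NK–T pair or a contaminant, and I'll set those aside.

It is tempting to call the CD3-positive NK cells the ones that touched a T cell. Transfer during contact is the likely explanation, but bound vesicles or debris might look the same, so I won't claim that. Nor do I have evidence about which way the old gate would move the cytokine result. I do know that the dye tells the two cell types apart. I'll order CFSE today and report interferon-gamma within the dye gate for every well.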